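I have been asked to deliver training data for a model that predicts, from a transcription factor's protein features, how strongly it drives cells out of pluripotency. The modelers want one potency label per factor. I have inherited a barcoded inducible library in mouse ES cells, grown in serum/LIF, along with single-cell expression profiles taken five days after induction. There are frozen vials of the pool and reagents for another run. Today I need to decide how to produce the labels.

My labels depend on which cells remain to be measured. Potent factors transform expression in 12–24 hours, and then their cells fall behind through sluggish division and death. Using day 5, I could label the strongest factors inactive or filter them out, and the model would learn that mistake. Even day 3 risks this. I will thaw the pool, induce it, and derive the main labels from a 24-hour harvest. The old profiles can flag slow responders, but wherever cells are scarce I will record the late effect as unknown.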